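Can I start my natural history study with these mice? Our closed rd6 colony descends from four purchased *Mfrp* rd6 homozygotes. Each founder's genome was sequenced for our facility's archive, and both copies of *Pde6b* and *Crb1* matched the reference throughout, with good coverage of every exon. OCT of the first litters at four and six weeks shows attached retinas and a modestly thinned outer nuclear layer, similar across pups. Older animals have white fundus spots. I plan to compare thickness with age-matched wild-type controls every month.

Yes, go ahead with the comparison you planned.

The usual reason to pause with purchased rd6 mice is that their founders have been checked only for rd6, rd1 and rd8. That panel misses *Pde6b* rd10, which lies in exon 13, whereas the rd1 assay targets exon 7. Two unnoticed carriers produce about one-quarter homozygous pups, and these lose the outer nuclear layer by around six weeks, exaggerating the apparent effect of MFRP loss. Such founders need exon 13 sequenced before pairing.

Your founders' genomes already answer that question. Every *Pde6b* exon was well covered and matched the reference, so they had no rd10 allele to pass on, and no other animals have entered the colony. A separate Sanger assay would add nothing. Uniform, modest thinning and white spots are what you should expect from rd6.

Measure at the same retinal locations each month, average the two eyes of each mouse, and compare the groups with a model that allows for repeated measurements and litter. Keep your routine scans going, and genotype any future imports.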